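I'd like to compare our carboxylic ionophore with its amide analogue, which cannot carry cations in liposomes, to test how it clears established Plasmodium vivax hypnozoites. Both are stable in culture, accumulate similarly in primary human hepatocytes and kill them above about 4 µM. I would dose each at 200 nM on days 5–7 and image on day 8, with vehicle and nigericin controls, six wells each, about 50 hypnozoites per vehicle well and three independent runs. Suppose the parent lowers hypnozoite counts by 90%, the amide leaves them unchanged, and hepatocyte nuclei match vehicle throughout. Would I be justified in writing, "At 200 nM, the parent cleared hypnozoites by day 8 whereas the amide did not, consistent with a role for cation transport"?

If cation transport drives clearance, the parent should remove hypnozoites while a non-transporting analogue at similar exposure should not. The task is to determine whether something else could readily give that pattern and make the sentence misleading.

The simplest alternative is that the amide never reaches the parasite's host cell in sufficient quantity. Both compounds are stable and accumulate similarly in hepatocytes, which disposes of degradation and poor uptake. Stability also excludes appreciable conversion of the amide to the parent.

General host toxicity is next. The dose is about twentyfold below the toxic threshold, hepatocyte nuclei match vehicle, and the equally toxic amide has no effect on hypnozoites. Loss of the monolayer therefore cannot explain the difference. Selective loss of the few infected cells would not register in nuclear counts, but it would still be clearance, and the sentence does not specify whether the compound acts on host or parasite.

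Chance is also an inadequate explanation. Six wells of about 50 hypnozoites across three runs give roughly 900 in vehicle, against about 90 with the parent. That gap far exceeds counting noise, and the same numbers would reveal any comparable effect of the amide.

Timing could matter in two ways. Treatment might merely prevent infection, but dosing begins on day 5, well after invasion, and by day 8 small dormant forms can be distinguished from growing schizonts. Alternatively, dead parasites might linger and still be counted. That would understate the parent's effect or conceal slow killing by the amide, neither of which contradicts a statement restricted to clearance by day 8.

Finally, replacing the carboxyl group could abolish binding to some target, or alter distribution within the cell, as well as abolishing transport. This comparison cannot exclude those possibilities, so it would not prove the mechanism. However, the wording claims only consistency with a role for transport, and the experiment is a real test of that idea because an equally active amide would have counted against it.

The supposed results would therefore justify the sentence, with the 90% reduction reported alongside it, and the comparison should proceed as designed.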